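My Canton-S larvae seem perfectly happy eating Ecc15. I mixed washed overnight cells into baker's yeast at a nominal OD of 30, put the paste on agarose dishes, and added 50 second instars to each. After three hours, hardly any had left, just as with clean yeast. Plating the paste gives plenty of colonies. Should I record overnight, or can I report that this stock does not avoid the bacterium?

Flat counts like these can arise when bacteria are alive but not producing anything repellent. Overnight cells are in stationary phase and apparently need fresh nutrients before they make aversive cues. Yeast paste on agarose does not suffice, and colonies only demonstrate viability. Change the plate before extending the recording.

Split one batch of your paste into 100 µL patches on LB agar and agarose, and leave them for half an hour at room temperature. Your dose is already suitable. Add 50 rinsed second instars per dish, keep them in darkness, and score the fraction outside the patch at intervals through at least 150 minutes. Run three dishes per condition on three separate occasions. Include LB dishes with uncontaminated yeast, and with heat-killed Ecc15 or harmless E. coli at the same density, all of which should retain larvae.

Expect most larvae to abandon live Ecc15 on LB while staying on agarose. If they stay on both, check the preparation with another wild-type stock, and confine any negative conclusion to those conditions.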